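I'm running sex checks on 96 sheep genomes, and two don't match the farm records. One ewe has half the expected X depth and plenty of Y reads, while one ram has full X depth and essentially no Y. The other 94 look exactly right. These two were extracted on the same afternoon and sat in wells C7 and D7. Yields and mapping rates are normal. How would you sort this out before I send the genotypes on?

This is almost certainly a reciprocal swap, given the opposite mismatches, shared extraction session and adjacent wells. I'd confirm identity before relabelling.

1. Hold both samples and compare tube labels, extraction notes, the plate map and the index sheet.
2. Compare their genotypes with any earlier SNP chip data or recorded relatives. Each should match the other's identity, which sex alone can't prove.
3. Check heterozygosity and allele balance to exclude mixing.
4. Without comparison data, resample both animals and run a parentage SNP panel. Testing the original tissue helps too, but can miss a swap at collection.

Once confirmed, exchange the IDs, document it and redo any sex-dependent calling. No resequencing is needed. Meanwhile, send the other 94 after checking that afternoon's samples against available pedigrees, since same-sex swaps pass sex checks.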